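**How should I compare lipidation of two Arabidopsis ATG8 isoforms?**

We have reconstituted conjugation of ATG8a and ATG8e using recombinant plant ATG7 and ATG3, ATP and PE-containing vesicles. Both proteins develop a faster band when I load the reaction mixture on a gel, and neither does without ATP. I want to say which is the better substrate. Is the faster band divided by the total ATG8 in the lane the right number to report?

**Best answer**

A fast ATG8-family band can contain two different molecules: the membrane-anchored conjugate and the soluble AMPylated intermediate produced by ATG7. Both require ATP, so your control cannot distinguish them, and your ratio could favor whichever isoform accumulates more intermediate. This overlap is known for LC3B, but you will need to check it for your plant proteins.

Let the vesicles sort the two for you. Centrifuge fresh, detergent-free reactions for 30 minutes at around 180,000 × g, and collect all the liquid straight away. Adjust it and the pellet to identical volumes with sample buffer, then run equal portions. Report this value:

**Lipidation (%) = 100 × fast band in the pellet / every ATG8 band in both fractions**

For each isoform, process a reaction lacking ATG3 and another lacking vesicles. Their pellets give the background, and an ATP-dependent fast band in their supernatants points to AMPylation. Verify vesicle recovery with a fluorescent lipid as well. Your original ratio is fine only if the soluble fast band proves negligible for both isoforms, or your gel demonstrably separates the two molecules.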